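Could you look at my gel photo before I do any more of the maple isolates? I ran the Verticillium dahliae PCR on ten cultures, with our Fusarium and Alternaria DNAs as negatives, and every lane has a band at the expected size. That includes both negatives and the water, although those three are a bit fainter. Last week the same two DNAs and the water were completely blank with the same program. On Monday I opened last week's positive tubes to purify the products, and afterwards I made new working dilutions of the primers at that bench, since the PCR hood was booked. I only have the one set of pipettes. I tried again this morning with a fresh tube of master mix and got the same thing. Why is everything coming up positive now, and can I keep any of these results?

This is almost certainly carryover of last week's PCR product, most likely into Monday's primer dilutions. I don't have the photo here, but a band of the expected size in the water means you can't keep the identifications from either run. Stronger sample bands don't rescue them, because endpoint brightness is unreliable. Last week's results stand, and your cultures are fine.

Opening positive tubes spreads enormous numbers of copies, and you then made the primers with the same bench and pipettes. Fresh master mix changing nothing fits that. The pipettes themselves are the next suspect, followed by the water and the primer stocks you opened.

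Discard the working primers, water, open tips and both used tubes of mix. Wipe the bench and racks with fresh 10% bleach, leave for ten minutes and rinse. Clean the pipette shafts and ejectors as the maker allows before they enter the hood, since ethanol and autoclaving won't reliably remove DNA. Better still, borrow a set from a lab that doesn't handle Verticillium. Make new dilutions in the hood with filter tips and unopened water.

Before doing more isolates, run three water blanks, your two negatives and one positive, added last. If only the positive amplifies, repeat the ten. If the waters are clean but the negatives amplify, those DNAs are contaminated, so re-extract them and the maple DNAs opened alongside, including an extraction blank. If the waters still show bands, order new primers and use borrowed pipettes. Should it persist even then, switch to a V. dahliae assay targeting another locus, which the old product can't contaminate.

From now on, freeze primers and water in single-use aliquots, and open finished reactions only at a separate bench. One set of pipettes is workable with filter tips at every step, including purification and gel loading, but a cheap second pipette just for products is well worth having.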